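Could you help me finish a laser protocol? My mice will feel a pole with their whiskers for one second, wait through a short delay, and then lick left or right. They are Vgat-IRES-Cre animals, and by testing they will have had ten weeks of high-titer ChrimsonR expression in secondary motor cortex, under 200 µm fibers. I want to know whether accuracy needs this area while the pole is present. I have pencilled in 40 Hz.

Change the rate to 10 Hz. With 2 ms pulses of 635 nm light at 2 mW, measured at the patch cable tip, that already silences nearby neurons completely in your preparation. At 40 Hz, inhibition continues after the laser stops, so it could invade the delay and make a memory failure look like a failure of touch. Always take the slowest train that fully silences the region concerned, which would be 20 Hz if you moved to the lateral superior colliculus. For your pole period, program ten pulses, 100 ms apart.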